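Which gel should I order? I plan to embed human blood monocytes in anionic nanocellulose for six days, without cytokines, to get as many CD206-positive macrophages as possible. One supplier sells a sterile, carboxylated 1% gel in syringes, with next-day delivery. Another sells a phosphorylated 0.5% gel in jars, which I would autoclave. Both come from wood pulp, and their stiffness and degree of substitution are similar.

**Best answer:** You are treating two materials as versions of one product because they share a property, negative charge. That works for a job that depends only on the property. But when the material itself has to prompt a response from cells, members of one class can perform very differently, since the class name leaves out most of their chemistry.

Here the gel is your intended stimulus, and "anionic" covers two different surface groups. If you choose the syringes for convenience, you stand to lose about half your positive cells, and might decide that cytokine-free culture is simply inefficient.

The identity of the group strongly affects CD206 induction. Expect roughly 80% positive cells with phosphate, 40% with carboxylate and 25% with sulfate. Nobody knows why, and the figures rest on few donors, so verify your supply against unstimulated and M-CSF/IL-4 controls.

Order the jars, checking for about 0.84 mmol/g of phosphate, and autoclave at 121°C for 15 minutes. The gel is already near its working concentration, so add as little liquid as you can. With a positive-displacement pipette, mix one volume of 10× PBS into 19 of gel, then one volume of concentrated cells into 20 of that mixture.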